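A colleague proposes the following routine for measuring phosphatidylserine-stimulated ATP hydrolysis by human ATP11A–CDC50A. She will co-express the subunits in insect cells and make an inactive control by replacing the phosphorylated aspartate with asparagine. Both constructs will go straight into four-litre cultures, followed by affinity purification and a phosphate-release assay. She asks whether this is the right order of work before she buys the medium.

Add a small expression comparison first. In yeast-overexpressed Drs2p–Cdc50p, the aspartate mutation sharply lowers recovery of both subunits, while the DGET glutamate-to-glutamine mutant purifies normally. Your system may differ, so make both mutants.

Grow small cultures from two or three sequence-verified clones of each alongside wild type, and blot equal membrane protein for ATP11A and CDC50A. If only the aspartate mutant is consistently low, advance the glutamate mutant. Reserve the four litres for a construct whose pilot purification confirms inactivity and good recovery of both subunits.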